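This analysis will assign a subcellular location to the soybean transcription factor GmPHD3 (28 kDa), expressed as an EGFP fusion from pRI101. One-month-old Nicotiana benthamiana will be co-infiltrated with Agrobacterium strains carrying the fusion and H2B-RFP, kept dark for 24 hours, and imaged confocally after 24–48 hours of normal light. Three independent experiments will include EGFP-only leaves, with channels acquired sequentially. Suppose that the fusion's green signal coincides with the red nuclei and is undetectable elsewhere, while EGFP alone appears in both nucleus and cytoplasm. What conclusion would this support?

I'll picture the fusion molecule inside an epidermal cell. Agrobacterium delivers its DNA, expression builds through the dark day, and the leaf then has one or two days of normal light before imaging. Each new molecule is made in the cytoplasm, folds and gradually becomes fluorescent. By imaging time, there has been ample opportunity to reach its destination, and the cell should still be healthy and producing more.

What if a protease cuts it along the way? EGFP is a sturdy domain that can outlast its partner, so I could be watching a detached tag. But once released, that roughly 27 kDa tag would pass freely through nuclear pores in both directions and occupy the nucleus and the thin rim of cytoplasm, exactly as it does in the control leaves. For cleavage to explain the image, free EGFP would have to supply most of the fluorescence while somehow staying out of the cytoplasm. The control shows that it doesn't behave that way. A little cleavage could go unseen, but it couldn't create the nuclear restriction.

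I also wonder whether the intact fusion, at about 55 kDa, could simply drift into the nucleus. It might do so slowly, but drifting would leave cytoplasmic signal too. To accumulate only in the nucleus, it needs to be imported or retained there, and GmPHD3 is the part that differs from the control.

I would conclude that GmPHD3 directs the fusion to the nucleus, supporting its assignment as a nuclear protein, consistent with a transcription factor. The H2B-RFP overlap identifies the compartment, and sequential acquisition makes channel bleed-through an unlikely explanation. I'd report that GmPHD3-EGFP localizes to the nucleus in transiently expressing N. benthamiana leaf cells. The images don't themselves demonstrate DNA binding or transcriptional activity, but the localization conclusion stands.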